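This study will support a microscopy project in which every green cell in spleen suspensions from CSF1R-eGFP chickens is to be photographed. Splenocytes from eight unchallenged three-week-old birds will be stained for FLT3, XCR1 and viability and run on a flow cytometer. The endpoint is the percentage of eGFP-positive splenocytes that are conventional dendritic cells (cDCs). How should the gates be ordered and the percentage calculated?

The analysis will gate on eGFP first, after the routine removal of debris, doublets and dead cells.

That order undercounts when the target is all splenic cDCs, because some cDCs in this line emit little or no reporter signal. The present endpoint concerns the make-up of the green population. A cDC without the signal belongs in neither its numerator nor its denominator, so excluding it introduces no error.

The eGFP boundary will be set against wild-type splenocytes, with detector settings held constant across birds. Within that gate, cDCs will be taken as the FLT3-high XCR1-positive cluster, checked against fluorescence-minus-one controls. Green cells with weak FLT3 staining will stay in the denominator but will not be scored as cDCs, since some macrophage-like cells stain that way.

For each bird, the endpoint will be 100 times the number of eGFP-positive cDCs divided by the number of eGFP-positive live singlets. We will retain the reporter-first hierarchy and present the individual values and their mean as "cDCs as a percentage of eGFP-positive splenocytes".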